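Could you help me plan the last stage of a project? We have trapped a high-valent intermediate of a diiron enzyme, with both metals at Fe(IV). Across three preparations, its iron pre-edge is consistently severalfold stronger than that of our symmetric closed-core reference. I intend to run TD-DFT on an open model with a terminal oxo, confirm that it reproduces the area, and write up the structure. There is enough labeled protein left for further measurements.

Your only closed comparison is a symmetric one. Making the bridges unequal can boost calculated intensity around fourfold, into open-core territory, so a TD-DFT match would not distinguish them. That estimate is thinly tested, so check it by adding distorted closed models of your enzyme.

Spend the remaining protein on EXAFS and Mössbauer. Expect the irons to sit about 2.8–3.0 Å apart if closed and upward of 3.2 Å if open. A lone sharp doublet weighs against lopsided bridges, although two doublets settle nothing. Claim an open core if the irons prove both distant and similar.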